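Stripe assays are meant to show which embryonic neurons respond to a guidance protein painted in bands on a coverslip. I note that a dose which drives one population off the bands leaves another evenly spread. At five times the dose, that second population collects on them.

I've also been reading about antibody staining for LRRK2 in immune cells. It detects the human protein, but normal mouse cells can look just like cells without the gene. Lower abundance is the probable reason, and mice with extra copies do give a signal.

In both, a difference of degree comes out as all or nothing. That bears on my next job.

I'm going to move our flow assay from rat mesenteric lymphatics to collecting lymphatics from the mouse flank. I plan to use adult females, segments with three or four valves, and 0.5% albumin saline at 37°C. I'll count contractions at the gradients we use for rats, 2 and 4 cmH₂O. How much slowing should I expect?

Possibly none. The inherited gradient is my standard dose, and a long vessel could be the population that needs more, since added resistance lowers shear. I might then call mouse vessels insensitive. Their threshold could be quite different, though, so I can only suspect this.

What I know concerns rat mesentery. Healthy three- or four-valve segments rarely respond under these conditions, probably because shear is inadequate, while most two-valve segments do. So do most long ones with 1 mM luminal L-arginine. I'll pilot both alternatives in mice before believing a flat trace. Since arginine often defeats 100 µM L-NAME in rats, I'll reserve separate, unsupplemented vessels for blocking nitric oxide synthesis.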